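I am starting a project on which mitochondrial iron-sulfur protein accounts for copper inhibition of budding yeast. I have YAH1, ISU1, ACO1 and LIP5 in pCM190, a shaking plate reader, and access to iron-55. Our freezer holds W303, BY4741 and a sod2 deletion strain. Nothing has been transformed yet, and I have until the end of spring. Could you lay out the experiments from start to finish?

Most people would reach for W303 because its mitochondria work well, then try the sod2 mutant if nothing showed. Both choices can conceal the answer. Extra ferredoxin, Yah1, gives no detectable copper protection in W303, possibly because it has reserve capacity. Without Sod2, it makes cells more sensitive, probably through iron released from labile clusters. Losing methionine sulfoxide reductases also removes the benefit.

1. Transform BY4741 with your constructs and empty pCM190. This is the choice that matters most: its defect in Hap1, which regulates respiratory genes, lets ferredoxin protection show.
2. Grow cells in yeast nitrogen base with 2% glucose and the required supplements, omitting doxycycline. Cluster assembly is essential on glucose, and respiratory medium could shift the limiting target.
3. Titrate copper nitrate on the vector control, starting around 0.6–1.1 mM. Aim for a doubling time of roughly seven hours.
4. Dilute exponential cultures to OD600 0.1 and follow them at 30°C, with and without copper, in at least three independent experiments.
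5. Convert doubling times to rates with ln(2)/doubling time. Report each gain over vector, and also that gain divided by fold overexpression from qRT-PCR.
6. Retest hits with HAP1 restored. Protection that vanishes indicates background dependence and does not disqualify a hit.
7. For hits and important negatives, challenge partial loss-of-function alleles with a dose that hardly affects wild type. Here W303 is usable.
8. Preload cells with iron-55, wash out the label, and incubate with or without copper. Immunoprecipitate each candidate, count its label, and check protein recovery. A target should lose iron, whereas a neighbor such as Isu1 can help growth without doing so.
9. Check that overexpression restores an essential downstream process, such as Rli1-dependent ribosomal subunit export.

Support for the host effect is thin and confined to ferredoxin with copper, so treat step 6 as your own test of it.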